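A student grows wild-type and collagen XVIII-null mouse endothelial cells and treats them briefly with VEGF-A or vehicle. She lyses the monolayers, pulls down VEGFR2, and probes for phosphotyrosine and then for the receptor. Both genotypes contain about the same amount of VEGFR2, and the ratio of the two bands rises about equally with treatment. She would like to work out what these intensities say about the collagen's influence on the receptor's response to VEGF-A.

Begin with what produces each band.

1. Let a cell contain N receptors, with a fraction f on its surface. A brief pulse of ligand reaches approximately fN receptors.

2. Let a be the induced phosphorylation per accessible receptor. The induced phosphotyrosine signal is then proportional to afN.

3. Lysis releases all N receptors to the antibody. After vehicle subtraction, phospho/total is thus proportional to afN/N = af.

4. Express every quantity relative to wild type from the same experiment, so that the constants cancel. The measured ratio becomes R = af. If losing the collagen halved f and doubled a, R would stay at one. Equal totals cannot exclude this, since N says nothing about f.

5. Separating a from f requires another measurement. Treat intact parallel monolayers with membrane-impermeable biotin, quench, lyse and collect on streptavidin. These cells must be unstimulated, because f describes the pool before ligand drives uptake. Define S as captured VEGFR2 over captured transferrin receptor, and T as VEGFR2 in equally loaded inputs, both relative to wild type.

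6. Since S tracks fN and T tracks N, f = S/T. Substitution gives **a = R × T/S**, or R/S when totals match.

7. Compute a within each replicate and then average. Report it with R and S, so readers see net phosphorylation, receptor availability and activation per available receptor.

Step 5 holds only if capture depends on biotin, cytosolic proteins stay out, and the loading control is unaffected by genotype. Step 2 assumes proportionality, which makes a an index and leaves the mechanism open. Altered surface levels of the coreceptor neuropilin-1 could change it, so probe for that too. Experimental support is limited to one other cultured receptor system. The student can test her own result by restoring the collagen and checking that S and a both return toward one.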